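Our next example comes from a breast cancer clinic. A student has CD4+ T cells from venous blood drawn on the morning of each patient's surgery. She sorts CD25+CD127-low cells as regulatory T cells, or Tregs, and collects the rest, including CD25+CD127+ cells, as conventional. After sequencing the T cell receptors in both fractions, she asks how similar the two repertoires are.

Think about when those gates would cause trouble. Inside a breast tumor, cells bearing both CD25 and CD127 can express FOXP3, CCR8, LAYN and CTLA4, much like activated Tregs, and share clones with them. Calling them conventional there can inflate the overlap between lineages.

But her cells came from a vein. In blood, CD25+CD127+ cells are mostly conventional memory or activated cells, and the patients' diagnosis is no reason to borrow an expectation from tumor tissue. Her two fractions are appropriate.

So she proceeds normally. For each patient, she divides every clone's count by its fraction's total, giving frequencies p in Tregs and q in conventional cells. The Morisita–Horn similarity is 2Σpq divided by (Σp² + Σq²). Zero means no clones were shared, and one means identical frequencies. She also looks at her sort purity, because a little contamination can place an abundant clone in the wrong tube. Then she reports one similarity per patient, with the cell counts beside it.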